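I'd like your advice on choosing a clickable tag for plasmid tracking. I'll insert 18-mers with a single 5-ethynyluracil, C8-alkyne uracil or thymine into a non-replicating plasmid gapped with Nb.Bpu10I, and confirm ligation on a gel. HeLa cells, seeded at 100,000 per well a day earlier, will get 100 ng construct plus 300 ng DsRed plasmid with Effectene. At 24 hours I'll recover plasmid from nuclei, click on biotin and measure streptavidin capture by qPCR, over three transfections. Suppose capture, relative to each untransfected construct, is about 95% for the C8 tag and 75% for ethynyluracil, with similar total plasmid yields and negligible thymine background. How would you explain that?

Capture requires the plasmid to retain its single alkyne. If repair replaces that nucleotide with thymine, the plasmid still amplifies but no longer binds streptavidin. Normalizing to each untransfected construct accounts for differences in click efficiency, and without replication there is no dilution by new copies.

Could the cells strip these tags as readily as ordinary uracil? Uracil is typically excised within minutes to hours, so that rate would leave capture near background by 24 hours. You retain most of both labels, so removal is much slower. Similar total yields also argue against preferential destruction of one construct, and the thymine control shows that capture depends on the tag.

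The likeliest explanation is slow repair of ethynyluracil, with about a quarter of recovered plasmids losing the label, while the C8 tag is largely left alone. These measurements do not identify the repair pathway. If the gap holds across your three transfections, choose C8-alkyne uracil for tracking over 24 hours.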